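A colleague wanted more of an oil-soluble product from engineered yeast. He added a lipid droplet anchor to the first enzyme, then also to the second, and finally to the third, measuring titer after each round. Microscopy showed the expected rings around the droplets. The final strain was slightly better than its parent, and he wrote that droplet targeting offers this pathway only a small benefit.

Stacking anchors is common practice, but it can hide a large gain, since anchored proteins seem to compete for droplet space. His last enzyme never had that space without the other fusions. He should rebuild with one anchor per strain, beginning with the enzyme that has the most hydrophobic substrate and trying it facing both inward and outward. He should then combine only helpful fusions. Some labs find co-anchoring harmless and others do not, so he needs to test each combination against his best single fusion before concluding anything.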